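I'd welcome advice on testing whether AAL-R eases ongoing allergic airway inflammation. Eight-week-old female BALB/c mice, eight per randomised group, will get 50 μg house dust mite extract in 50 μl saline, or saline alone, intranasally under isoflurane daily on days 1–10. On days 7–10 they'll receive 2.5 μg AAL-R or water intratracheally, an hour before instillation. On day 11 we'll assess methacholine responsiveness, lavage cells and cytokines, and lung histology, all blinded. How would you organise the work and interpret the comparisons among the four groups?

Your interpretation depends on inflammation being present when dosing begins, so I considered whether six exposures are enough. House dust mite extract is its own adjuvant, provoking airway inflammation within a day or two and priming Th2 cells over roughly four to six days. For this to be pure prevention, the lungs would have to be essentially quiet after six 50 μg doses, which is unlikely in BALB/c mice. The response will still be building, though, so you are treating early disease. A few extra mice sampled on day 7 would document that baseline.

Intratracheal water and repeated anaesthesia could also irritate the airways, but that should be small beside the allergen response and is shared across groups if volumes and handling match.

I would run the design as planned, in staggered cohorts containing all four groups. On day 11, keep the interval from the last dose constant, measure methacholine responsiveness, then lavage one lung and fix the other. Compare mite/water with saline/water to confirm disease, and saline/AAL-R with saline/water to detect effects of the drug alone. Your main comparison is mite/AAL-R against mite/water, supported by the allergen-by-drug interaction. Lower absolute eosinophil counts, type 2 cytokines, histology scores and responsiveness would show that AAL-R eases ongoing allergic inflammation during continued exposure. That would not establish reversal of chronic asthma or a purely local action, since this sphingosine analogue can also alter lymphocyte trafficking.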